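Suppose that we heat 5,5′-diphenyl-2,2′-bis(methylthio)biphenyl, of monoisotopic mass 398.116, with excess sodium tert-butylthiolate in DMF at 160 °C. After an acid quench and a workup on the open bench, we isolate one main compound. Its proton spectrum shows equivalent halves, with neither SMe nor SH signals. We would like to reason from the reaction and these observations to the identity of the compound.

The usual inference is that a dithiol formed and air oxidized it to the disulfide, but this assumes that both sulfurs stayed. Such a biaryl can instead lose one and close to a dibenzothiophene, which is equally symmetric and also lacks SMe and SH protons.

A distinguishing test follows from the atoms lost. Replacing two methyls with hydrogens removes C₂H₄, or 28.031, giving 370.085. Forming the disulfide removes two more hydrogens, totaling 30.047 and giving 368.069. Removing sulfur subtracts another 31.972, totaling 62.019 and giving 336.097. Therefore, measure the accurate mass first and compare it with these neutral values, allowing for the ion type. Because fragmentation can also remove sulfur, use soft ionization and resolve doubts by sulfur analysis.

Geometry supplies a second test. Closure flattens the biaryl and deshields the protons ortho to its central bond. Look for a narrow doublet above roughly δ 8 in CDCl₃, downfield of comparable twisted compounds.

The dibenzothiophene is the leading candidate here, but precedent is thin, so let the sulfur count decide.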